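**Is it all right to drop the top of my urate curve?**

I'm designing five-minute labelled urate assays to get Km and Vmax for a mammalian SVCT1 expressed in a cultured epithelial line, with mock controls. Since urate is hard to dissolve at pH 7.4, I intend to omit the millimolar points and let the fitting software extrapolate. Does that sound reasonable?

Rates measured well below Km determine only the ratio Vmax/Km, so software cannot reliably recover both constants from a curve that barely bends.

You may be able to keep your upper points by working at pH 10. It sounds too harsh, and urate forms a dianion, yet human and mouse SVCT1 in HEK293 cells can take up tracer at roughly the neutral rate over five minutes. Another host line or species may behave differently, so test yours.

Give the cells 10 µM labelled urate for five minutes at pH 7.4 or 10, using the same sodium level and subtracting mocks. Check for pH drift and cell damage.

If all is well and uptake is comparable, run up to 1.5 mM in pH 10 Krebs–Ringer containing 20 mM CAPS. Establish linearity with time and fit the corrected rates to v = Vmax × S/(Km + S). Human SVCT1 gets only about halfway to Vmax, so allow for wide intervals. State the pH beside your constants, because equal tracer uptake can conceal a changed Km.

If the test fails, stay neutral and report clearance, v/S, wherever urate dissolves.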